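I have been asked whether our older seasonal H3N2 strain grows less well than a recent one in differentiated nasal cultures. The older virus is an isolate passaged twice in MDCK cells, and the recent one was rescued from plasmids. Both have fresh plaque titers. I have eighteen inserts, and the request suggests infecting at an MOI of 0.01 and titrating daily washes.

I will run both strains at MOIs of 0.001, 0.01 and 0.1, three inserts each, naming 0.001 as the primary comparison now. Plaque titers miss defective interfering particles, which passaged stocks can accumulate. Larger inocula put them into more infected cells, so even 0.01 can make a sound strain look weak. If the isolate keeps up at 0.001 and lags only above it, I will suspect its stock. A gap at every dose before the plateau supports a strain difference. Evidence for 0.001 is thin, so my series must verify it.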